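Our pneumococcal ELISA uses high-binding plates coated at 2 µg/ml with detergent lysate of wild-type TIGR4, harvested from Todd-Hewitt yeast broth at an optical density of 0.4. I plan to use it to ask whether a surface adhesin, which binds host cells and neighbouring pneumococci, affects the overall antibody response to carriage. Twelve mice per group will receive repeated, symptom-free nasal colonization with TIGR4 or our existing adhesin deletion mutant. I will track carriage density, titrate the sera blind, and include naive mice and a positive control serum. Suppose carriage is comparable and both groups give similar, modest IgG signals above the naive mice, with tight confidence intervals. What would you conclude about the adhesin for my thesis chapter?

Similar signals with tight intervals would make low statistical power an unlikely explanation, and comparable carriage rules out a large difference in bacterial exposure. Titration and your positive control should also expose saturation or a failed assay. The coating comes from wild-type bacteria, so only one group could have made antibodies to any adhesin it contains, but that is one protein among hundreds and would tend to create a small difference rather than hide one.

What matters more is that the bacteria on your plate grew differently from those your mice encountered. At an optical density of 0.4 in rich broth, pneumococci are largely free-living and dividing rapidly. During carriage, they live mainly in attached aggregates and biofilms, with a substantially different mix of proteins. Your ELISA will detect antibodies to antigens shared by both states, while underrepresenting those made mainly during carriage. Modest signals would fit that limitation, although they would not prove it.

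That gap need not affect both groups equally. An adhesin that binds neighbouring pneumococci is likely to help build aggregates, so the mutant could colonize in similar numbers while forming less biofilm. Wild-type mice would then respond to shared and biofilm antigens, and mutant mice mainly to the shared ones. A plate carrying mostly shared antigens would give matching titres, however precisely you measured them, because the part of the response most likely to change is poorly represented.

I would write that deleting the adhesin did not detectably alter serum IgG against broth-grown TIGR4 lysate, and leave its effect on the overall response open. I am confident that the coating limits your claim, though a hidden difference is only a plausible risk. Before going further, titrate the same sera against lysate from biofilm-grown TIGR4, alongside your present lysate at equal protein concentration. A difference confined to the biofilm coating would suggest that the adhesin shapes which antibodies develop, while agreement on both would give your chapter a much stronger negative result.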